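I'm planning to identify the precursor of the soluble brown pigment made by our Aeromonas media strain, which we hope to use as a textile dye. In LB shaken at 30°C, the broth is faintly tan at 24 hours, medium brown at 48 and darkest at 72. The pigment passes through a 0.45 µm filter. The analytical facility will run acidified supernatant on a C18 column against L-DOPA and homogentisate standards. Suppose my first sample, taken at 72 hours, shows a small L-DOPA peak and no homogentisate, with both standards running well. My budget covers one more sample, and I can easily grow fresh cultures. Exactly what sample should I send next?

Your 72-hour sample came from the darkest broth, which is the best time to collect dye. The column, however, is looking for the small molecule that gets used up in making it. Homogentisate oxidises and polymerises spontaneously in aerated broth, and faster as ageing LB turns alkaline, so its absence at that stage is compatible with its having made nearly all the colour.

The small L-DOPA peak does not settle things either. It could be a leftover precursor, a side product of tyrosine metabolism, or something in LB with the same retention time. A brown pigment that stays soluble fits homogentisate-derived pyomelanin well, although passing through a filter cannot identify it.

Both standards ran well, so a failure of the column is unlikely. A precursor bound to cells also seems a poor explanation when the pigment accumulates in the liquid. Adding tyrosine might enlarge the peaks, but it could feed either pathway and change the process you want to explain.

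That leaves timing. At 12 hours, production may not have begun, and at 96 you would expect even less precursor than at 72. The question is how closely colour follows the free pool. If oxidation were the slow step, precursor would linger through the darkening. If later polymerisation were slower, the broth could keep browning with almost none left. Your observations fit either case, so they cannot supply the best hour.

Here I have to rely on sparse experimental data on these cultures instead of deduction. Homogentisate tends to be abundant only briefly, around the onset of colour, and is mostly gone some twelve hours later even though the broth darkens for much longer. Closely spaced samples would confirm that window in your strain if more runs became affordable.

Grow a fresh culture in the same LB, shaken at 30°C, and send the supernatant taken as soon as it turns faintly tan, at about 24 hours. Spin out the cells, acidify at once and freeze it. Keep uninoculated LB alongside so that you can recognise the first change against the medium's own colour, and ask the facility to compare any peak's UV spectrum with the standard. I am fairly confident in this timing, and I think homogentisate is likely to appear.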